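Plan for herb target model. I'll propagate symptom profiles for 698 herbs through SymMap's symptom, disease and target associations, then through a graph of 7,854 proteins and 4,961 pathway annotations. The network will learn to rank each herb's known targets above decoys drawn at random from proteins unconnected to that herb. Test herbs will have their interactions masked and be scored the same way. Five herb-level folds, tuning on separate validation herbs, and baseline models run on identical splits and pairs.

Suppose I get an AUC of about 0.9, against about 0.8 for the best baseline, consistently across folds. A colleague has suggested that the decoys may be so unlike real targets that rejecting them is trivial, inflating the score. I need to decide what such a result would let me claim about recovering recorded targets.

That result would let me claim that, for held-out herbs, the model ranks recorded targets above proteins with no recorded link to the herb, and does so better than the baselines tested. The choice of decoys does not undermine that claim.

An AUC of 0.9 means that a randomly chosen recorded target outranks a randomly chosen decoy about 90% of the time. Put another way, the model misorders about one pair in ten, against one in five for the best baseline.

My colleague is probably right that many decoys are easy to reject. For that to inflate the score, though, they would have to be easier than the candidates my claim concerns. Recovering recorded targets means picking them out from the rest of the 7,854 proteins, and my decoys are a random sample of exactly that remainder. Sampling them should give about the same AUC as scoring every unconnected protein. Hand-picked lookalikes would probably give a lower number, but they would answer a different question, about distinguishing close relatives.

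The comparison also holds because every model sees identical pairs. Easy decoys are available to the baselines too, and if the whole task were trivial, I would expect the best of them to be near the ceiling. A gap of about 0.1 in all five folds, with test interactions masked and tuning done on separate herbs, is good evidence of better ranking.

I'll keep the design and report it as follows: "For held-out herbs, the model distinguished recorded targets from randomly sampled unconnected proteins with an AUC of about 0.9, compared with about 0.8 for the best baseline on identical splits and pairs." I'll include the per-fold values and describe the outcome as recovery of database associations, since that is what the labels represent.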